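Glance at a rise in "plant pathogen" sequences from grass pots, and you'd say that the grass faces more disease. But the category covers parasites of any plant, and the rise can come from a single fungus that probably lives on moss in the pots.

Or weigh what calcium precipitates from a mild seaweed extract, and call it alginate. Other polysaccharides come down too, so your yield is inflated. Each time, we've named a mixture after the member we care about.

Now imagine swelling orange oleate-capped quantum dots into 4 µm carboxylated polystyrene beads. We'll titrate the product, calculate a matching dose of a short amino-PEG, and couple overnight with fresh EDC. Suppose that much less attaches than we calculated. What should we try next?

Ask what went into that calculation. Titrated acid is our mixture, and couplable carboxyl is the member we care about. Our moss fungus is apparently oleate, contributing groups that protons find and amines can't. We could spend weeks improving a reaction that has already filled every available site.

And here's something the analogies won't tell you. The dots stay at the bead surface, probably sitting on its carboxyls. Two-thirds of the capacity can vanish while titration rises, so undoped beads mislead us as well.

Next, then, we count usable sites on the loaded beads. Take 5 mg, activate with EDC/sulfo-NHS, and saturate with N-APPA, an amine carrying a cleavable tag. Wash, give it 45 minutes in 4 mM TCEP, and spin. Read the freed tag in the supernatant and washes at 343 nm, and judge the PEG yield against that number.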